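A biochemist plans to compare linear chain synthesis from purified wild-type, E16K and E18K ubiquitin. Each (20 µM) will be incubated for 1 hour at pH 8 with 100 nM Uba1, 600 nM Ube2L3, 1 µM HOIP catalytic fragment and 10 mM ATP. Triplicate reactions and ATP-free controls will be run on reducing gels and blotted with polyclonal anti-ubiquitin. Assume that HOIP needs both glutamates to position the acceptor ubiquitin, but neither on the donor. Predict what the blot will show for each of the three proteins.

Wild-type ubiquitin will give a ladder of linear chains, with bands at about 17 kDa, 26 kDa and upwards, probably merging into a smear, and a depleted monomer band. E16K and E18K will each remain almost entirely as monomer at about 8.5 kDa, with at most a little diubiquitin. All the ATP-free controls will show monomer only.

Each linear linkage joins the C-terminus of a donor ubiquitin to the N-terminal amino group of an acceptor. Because each reaction contains only one kind of ubiquitin, the mutant must fill both roles. It can be loaded onto HOIP as a donor, but there is no competent acceptor to receive it. Both glutamates are required, so changing either one blocks chain formation. The reducing gel breaks the enzyme-bound thioesters, so those intermediates will not appear.

Misfolding or failure at the E1 or E2 step would also abolish the ladder, but neither is likely here. Ubiquitin has a very stable fold, and residues 16 and 18 are exposed on its surface near the N-terminus, away from the C-terminal tail and Ile44 patch on which activation and transfer chiefly depend. A single charge reversal there should leave delivery to HOIP largely intact.

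The wild-type lanes will therefore show robust chain synthesis, while both mutants will fail at the final step because HOIP cannot position them as acceptors.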